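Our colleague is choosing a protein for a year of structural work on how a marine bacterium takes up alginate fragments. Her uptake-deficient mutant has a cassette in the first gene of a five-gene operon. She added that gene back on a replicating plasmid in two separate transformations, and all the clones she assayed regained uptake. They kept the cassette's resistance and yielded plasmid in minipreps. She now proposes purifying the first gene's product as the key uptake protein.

The choice of target is premature, because nobody has looked at the other four genes in the rescued cells. If the cassette silenced them, plasmid recombination just beyond it could have switched them on again. She might then spend a year on the wrong protein.

Her checks leave this possibility open. A single crossover retains resistance, integrated and free plasmid can coexist, and separate transformations can end the same way in every clone. The evidence for this route is sparse, but testing her strains takes only days.

She should repeat the uptake assay with wild type, mutant, vector-only and rescued cells, measuring downstream transcripts from those same cultures. She should also run PCR across the predicted vector-chromosome junctions, and across the cassette site using primers beyond the cloned fragment.

If uptake recovers without downstream expression, purification can begin. If both recover, her protein remains one candidate among five. She should then supply only the four downstream genes to the mutant, confirm their expression, and see whether uptake still requires the first.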